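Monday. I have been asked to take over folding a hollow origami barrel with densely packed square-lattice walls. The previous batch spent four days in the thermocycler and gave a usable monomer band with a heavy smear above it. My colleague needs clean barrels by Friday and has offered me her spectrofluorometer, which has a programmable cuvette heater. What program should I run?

My instinct says that dense walls need days, but packing does not tell me the folding rate. The barrel might finish within hours, even above 60 °C, and the smear could come from keeping finished barrels warm.

Her instrument can settle this without dye. I will match excitation and emission at about 350 nm, correct their offset, and watch scattering from the usual folding mix. After denaturation at 67 °C, I will take half-hour traces at successively lower degrees. Rushing would push the apparent window downward, and heating would place it too high.

Only temperatures with substantial rises go into the program. Those that level off quickly get 10–30 minutes, and those still rising get about an hour. I will start with 15 minutes at 67 °C and end by dropping straight to 4 °C.

Clumps also raise the signal, and few designs have been examined this way, so I still need a gel and images of extracted monomers. Unfinished barrels would send me back to the window and holds. Persistent multimers would mean trimming time below the window.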